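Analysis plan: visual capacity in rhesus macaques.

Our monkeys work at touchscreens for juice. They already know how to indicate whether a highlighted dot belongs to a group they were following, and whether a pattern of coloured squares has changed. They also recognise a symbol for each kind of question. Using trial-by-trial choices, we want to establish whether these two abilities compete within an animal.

The comparison depends chiefly on giving both tasks equal timing. Inserting tracking into the memory delay can leave tracking intact while memory pays, even at matched difficulty and with no earlier response. We could mistake priority for independence.

Squares and target rings will therefore come on together, and the squares will turn white during motion. The probed dot and test colours will then come on together. Only afterwards will a randomly selected symbol request one choice. Single-task blocks will use the same displays, with the relevant set signalled beforehand.

We will adjust speed and square number to keep each animal near 75% correct on each task alone, then gather about 250 choices per task and load. Each monkey gets a logistic regression with task, load and their interaction. Cost is single-task minus dual-task log odds of a correct choice.

A one-sided cost will prompt checks of timing and priority. Support for this design comes from small human samples, so we will check each monkey's baselines and costs before averaging.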